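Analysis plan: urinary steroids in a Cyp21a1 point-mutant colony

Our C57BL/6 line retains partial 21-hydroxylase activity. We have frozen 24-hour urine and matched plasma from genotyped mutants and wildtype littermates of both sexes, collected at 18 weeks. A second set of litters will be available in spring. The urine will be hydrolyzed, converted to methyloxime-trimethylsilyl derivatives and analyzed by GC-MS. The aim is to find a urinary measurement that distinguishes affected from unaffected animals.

The primary analyte in both sexes will be tetrahydroprogesterone with three additional hydroxyl groups, tentatively at positions 6, 11 and 16. Adult mouse adrenals lack CYP17A1, so the block raises progesterone instead of 17-hydroxyprogesterone. Human metabolism would suggest pregnanediol or 11-oxo-pregnanediol, but mice hydroxylate steroids so extensively that an assay confined to those compounds could miss the informative peak.

1. We will acquire full scans and compare genotypes within each sex, retaining peaks that have no match in human steroid libraries.

2. We will search the mutant-enriched peaks for a compound consistent with C21H34O5, nominal mass 366. Derivatization adds 29 per ketone and 72 per hydroxyl, giving 366 + 29 + (4 × 72) = 683. Fragments are expected at m/z 652 and 562. These calculated values require experimental confirmation.

3. We will examine the complete spectrum and retention index, because tetrahydrocortisol shares the formula and those ions cannot prove identity.

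4. We will select quantifier and qualifier ions from the recorded spectrum. Unless we obtain an authentic standard, the identification will be reported as tentative and the concentrations as semiquantitative.

5. We will fix separate male and female cutoffs, test them in the genotyped spring litters, and assess agreement with plasma progesterone.

Tetrahydrocorticosterone will be a supporting outcome in females only. It is expected to be undetectable even in wildtype males, so its absence in a male will not count as evidence of deficiency.

Support for the primary analyte comes from a single line at one age, and its stereochemistry and diagnostic accuracy are unestablished. The first step will therefore also check that it applies to our colony. Simpler progesterone metabolites have not been shown to fail and will remain exploratory outcomes.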